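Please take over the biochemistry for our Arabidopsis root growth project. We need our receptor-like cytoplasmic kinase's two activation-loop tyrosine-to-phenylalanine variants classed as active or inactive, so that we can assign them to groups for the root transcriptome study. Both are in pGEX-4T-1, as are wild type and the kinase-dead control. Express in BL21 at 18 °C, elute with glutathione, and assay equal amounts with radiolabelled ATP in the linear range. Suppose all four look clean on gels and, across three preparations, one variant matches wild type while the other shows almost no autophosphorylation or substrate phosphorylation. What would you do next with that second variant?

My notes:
Three clean preparations with the same result make a bad batch unlikely, and equal loading in the linear range rules out most trivial assay explanations. The kinase-dead control covers contaminating activity. So I believe the second variant is nearly silent as purified. What I have to decide is whether that justifies calling it inactive in roots, where a wrong label would distort the transcriptome grouping.

Could it simply have filled its sites with cold phosphate in BL21? That would lower autophosphorylation labelling, but it would not stop phosphorylation of added substrate, so I can drop it. The reverse is more plausible. Wild type probably activates itself during the long expression at 18 °C, while a variant that does so slowly would reach my assay unprimed. A short reaction would then exaggerate its defect. Time with unlabelled ATP would give it a chance to catch up.

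Then there is GST. All four proteins carry it, but that does not mean all four tolerate it equally. It is a 26 kDa partner that dimerises, holding two kinases together in a restricted arrangement. Wild type may cope, while an activation loop that has lost a hydrogen bond gets trapped in an unproductive state. GST can also keep a poorly folded kinase soluble and bound to glutathione resin, and a denaturing gel would look perfect. The active variant does not answer this, since its substitution is elsewhere. Every repeat used the same fusion, which the plants will presumably lack, and the vector already provides a thrombin site.

I will therefore cleave the second variant alongside wild type and kinase-dead, remove the GST, and reassay equal amounts of intact soluble kinase, with and without a cold ATP preincubation followed by desalting. A real defect is still the likelier outcome, but the risk of misclassification merits a few days. If it stays silent, I will class it as inactive in vitro. If it recovers substantially, it stays out of the inactive group.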